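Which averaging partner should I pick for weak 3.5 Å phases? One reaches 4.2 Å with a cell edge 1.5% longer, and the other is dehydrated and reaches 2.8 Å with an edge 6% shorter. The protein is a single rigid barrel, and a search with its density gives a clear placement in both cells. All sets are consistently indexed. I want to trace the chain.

Best answer: Mismatched indexing would wreck either run, but you have dealt with that.

Strong contraction does raise the question of whether you would still be overlaying the same shape. For that to go wrong, the object needs parts that can move independently. In multidomain proteins such motion probably explains why a shrunken partner can defeat a single operator, and why the closer cell is the safer start.

A rigid barrel has no such parts. Tighter packing can shift or turn it, but one operator describes that fully, and your placement supplies the starting value.

Choose the 2.8 Å crystal, which offers both finer detail and more independent information. Mask the whole barrel, supply the partner's amplitudes and sigmas, refine the operator, and extend the phases gradually to the resolution limit before tracing.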